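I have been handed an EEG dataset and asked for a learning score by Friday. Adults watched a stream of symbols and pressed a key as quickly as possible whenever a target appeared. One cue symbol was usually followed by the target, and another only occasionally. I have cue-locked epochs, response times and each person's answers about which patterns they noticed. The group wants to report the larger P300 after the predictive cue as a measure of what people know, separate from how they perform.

My first thought is to subtract the two cue averages. But someone can know the rule and act on it only now and then. If the P300 grows only when they prepare, a cautious person with perfect knowledge could score zero. I need two comparisons, one holding speed fixed and one holding the cue fixed.

I'll attach the response time (RT) to every cue followed by a correctly detected target, keeping early and late phases apart, and likewise people who could and couldn't state the rule. I'll take mean parieto-occipital amplitude at 300–600 ms, plus the central contingent negative variation at 600–900 ms to track preparation. Both windows must close before the target appears.

To fix speed, I'll pair each low-probability trial with an unused high-probability trial from the same person within 5 ms in RT, taking the nearest in time. The matched effect is mean(high − low). I'll repeat at 10 and 15 ms.

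To fix the cue, I'll cut each person's high-probability trials into RT thirds, pair fastest-third with slowest-third trials and compute mean(fast − slow).

Both go beside the plain subtraction, with confidence intervals that respect participant grouping, and cluster-based permutation tests will cover other times and electrodes. If matching removes the effect and the speed split recreates it, I'll call it cue use and take knowledge from the interviews. If it survives every tolerance, I can argue for cue sensitivity beyond speed.

What could mislead me? Matching needs overlapping RTs and favours people who ignore cues, so I'll inspect who supplies pairs and any leftover RT gap. Should I need cross-person pairs, I'll rerun without them. A speed effect in unaware people would suggest general alertness. Scarce pairs make individual scores shaky and could hide a small knowledge signal, and sorting by RT proves no cause. Labs disagree about this pattern, so I have to test it here.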